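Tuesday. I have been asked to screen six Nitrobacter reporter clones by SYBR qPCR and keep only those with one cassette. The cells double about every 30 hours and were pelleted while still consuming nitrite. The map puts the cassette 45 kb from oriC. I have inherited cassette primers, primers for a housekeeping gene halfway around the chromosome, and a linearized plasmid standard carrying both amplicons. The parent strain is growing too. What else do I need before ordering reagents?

The cassette is beside the origin, and my reference is probably near the terminus. Every chromosome caught partway through replication will contribute extra cassette, and a plasmid standard cannot correct for that, because the extra template is real.

I am tempted to say that 30 hours is too slow for this to matter. But the excess is about 2^(C/τ), and I know only the doubling time, τ. Borrowing an E. coli fork speed for the replication time, C, would just assume the answer. If copying takes 18 hours, one cassette reads about 1.5, and I might discard good clones.

So I will order primers for a single-copy gene within 10 kb, outside the homology arms and absent from the vector. After checking efficiencies and making a standard that includes it, I will report cassette/neighbor.

I also need replicate parent cultures at the same growth stage. Native site/neighbor will give my single-copy baseline, and neighbor/housekeeping will show how large the positional effect really is. Clones reproducibly above baseline get a backbone test, and the keepers get PCR across the locus.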